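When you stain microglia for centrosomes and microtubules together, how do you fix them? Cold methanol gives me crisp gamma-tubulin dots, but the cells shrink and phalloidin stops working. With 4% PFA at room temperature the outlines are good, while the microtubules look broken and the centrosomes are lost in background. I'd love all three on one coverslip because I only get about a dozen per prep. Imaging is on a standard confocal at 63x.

I'd use warm PFA in a cytoskeleton buffer and swap gamma-tubulin for pericentrin, which stains well after aldehyde fixation.

Make 4% methanol-free PFA in PHEM (60 mM PIPES, 25 mM HEPES, 10 mM EGTA, 2 mM magnesium chloride, pH 6.9) and warm it to 37°C. Remove the medium and fix immediately for 10 minutes. Skip the PBS rinse, since cooling and delay cost you microtubules.

Permeabilize in 0.2% Triton X-100 for 10 minutes, then block for an hour in 3% BSA with 5% serum from the secondary host. Apply rabbit anti-pericentrin and rat or mouse anti-alpha-tubulin overnight at 4°C, then add phalloidin with cross-adsorbed secondaries for an hour. Put pericentrin in far-red, where microglial autofluorescence is lowest, and take 0.3 µm z-steps so you don't miss the dot.

If microtubules still look broken, add 0.1% glutaraldehyde and quench afterward with fresh 1 mg/mL sodium borohydride for seven minutes. If you need gamma-tubulin itself, extract for 30 seconds in warm PHEM with 0.1% Triton before fixing. This removes the soluble pool behind much of the background, though fine processes may suffer.

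To spare your coverslips, test these conditions on leftover mixed glia first.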